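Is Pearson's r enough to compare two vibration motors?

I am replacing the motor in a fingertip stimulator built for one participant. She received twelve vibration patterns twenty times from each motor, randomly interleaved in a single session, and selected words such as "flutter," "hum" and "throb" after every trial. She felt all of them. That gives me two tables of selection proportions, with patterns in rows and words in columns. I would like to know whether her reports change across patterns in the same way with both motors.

Yes, correlating the matching cells is a sound way to answer that.

Checklist correlations become misleading when the tables come from people with different naming habits. One says "hum" where another says "buzz," so a shared change lands in separate columns. The remedy there is to derive distances between patterns for each person and correlate the distances. Both of your tables come from the same participant in one interleaved session, so there is only one vocabulary involved. If she reliably switches words between motors, that is a finding you want to see, and distances could conceal it.

Center each word's column within each table, flatten both tables in the same order, and calculate r. For a noise benchmark, split each motor's trials randomly in half within patterns, correlate the centered half-tables, and estimate reliability as 2r/(1+r). A between-motor correlation near those reliabilities is about as good as the data allow.

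Also plot the raw proportions against each other, because centering hides any word she consistently chooses more often with one motor.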